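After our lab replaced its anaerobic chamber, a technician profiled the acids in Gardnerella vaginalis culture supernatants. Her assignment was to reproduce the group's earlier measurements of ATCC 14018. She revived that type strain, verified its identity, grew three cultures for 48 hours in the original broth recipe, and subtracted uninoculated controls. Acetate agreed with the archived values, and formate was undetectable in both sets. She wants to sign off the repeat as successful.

She can sign it off, and her choice of strain was correct.

Choosing a type strain by default causes trouble when its metabolism is meant to stand for an entire species. ATCC 14018 would be a poor choice for that job. It has a premature stop in the pyruvate formate-lyase gene and lacks the formate secretion seen in UPII 315-A and other Gardnerella, so it could conceal feeding by a formate-consuming neighbor. Such a project would need the relevant pathways verified in the chosen isolate first.

Here, however, the assignment was to reproduce earlier measurements of ATCC 14018 itself. The organism she grew is exactly the organism her conclusion concerns. Substituting a formate producer would introduce a biological difference and spoil the comparison between the old and new runs.

The ordinary review is enough. She confirmed identity, matched the medium, included replicates and corrected for background. She should file the results under the strain number, report formate as below the detection limit, and continue with the existing protocol.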